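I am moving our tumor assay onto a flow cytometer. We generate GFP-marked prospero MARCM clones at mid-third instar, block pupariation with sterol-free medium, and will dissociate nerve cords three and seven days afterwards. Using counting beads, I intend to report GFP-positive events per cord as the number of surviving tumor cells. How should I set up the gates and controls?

Do not make GFP your parent gate. After a week, many of these late-induced neuroblasts enter a quiescent-like state and lose the reporter while remaining Miranda-positive. They would land among your negatives and be read as dead.

Fix the suspension and stain for Miranda, GFP and DNA. Gate intact singlets, then Miranda-positive cells, and convert to cells per cord with your beads. Keep scatter gates broad, since aged neuroblasts can be small. Subtract the count from uninduced cords of matching age and diet to estimate the tumor excess.

Dissociation destroys the positional information that separates normal neuroblasts from tumor cells, so also image intact sibling cords at both times. Count every cell in contiguous supernumerary Miranda clusters, omitting solitary neuroblasts at normal sites. Calculate f as green cluster cells over all cluster cells. A GFP count misses 1 − f, and each time point needs its own value.

Neither estimate is validated by lineage tracing. Check that Miranda and GFP estimates agree in young clones, and rely on imaging if cytometry recovers cells unevenly.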